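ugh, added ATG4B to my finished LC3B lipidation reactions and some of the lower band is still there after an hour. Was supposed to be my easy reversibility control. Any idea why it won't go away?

Most likely the reaction isn't really finished. If ATG7, ATG3 and ATP are still in the tube, the LC3B that ATG4B releases has its glycine exposed and gets lipidated again. Remove the ATP first with apyrase (a few units per mL for 15 minutes), or add EDTA in excess over the magnesium. Avoid stopping it with NEM, which also kills ATG4B.

The other strong candidate is simply too little activity. ATG4B removes LC3B from membranes far more slowly than it cuts the soluble precursor, so an hour can leave plenty behind. Try 1–2 µM at 37 °C for two hours, using a fresh aliquot and 1–2 mM fresh DTT to keep its catalytic cysteine reduced.

To sort it out in one gel, split a reaction into ATG4B alone, apyrase plus ATG4B, and apyrase plus ATG4B with 0.5% Triton X-100, sampling at 0, 30 and 120 minutes. If apyrase fixes it, the band was being remade. If it takes detergent, the membrane was slowing cleavage or aggregated liposomes were shielding the protein. If nothing shifts, test your ATG4B on a soluble precursor.

The leftover band may also not be lipidated, since ATG7 makes soluble AMPylated LC3B that can run at the same position. Spin a detergent-free sample at about 180,000 × g for 30 minutes: LC3B-II pellets with the liposomes, while the AMPylated form stays in the supernatant.

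Also run a reaction that never had ATP, because a lower band there is probably clipped LC3B, which will never shift back. For the control itself, a clear decrease in the pelleted lower band against a mock-treated sample already shows reversibility.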